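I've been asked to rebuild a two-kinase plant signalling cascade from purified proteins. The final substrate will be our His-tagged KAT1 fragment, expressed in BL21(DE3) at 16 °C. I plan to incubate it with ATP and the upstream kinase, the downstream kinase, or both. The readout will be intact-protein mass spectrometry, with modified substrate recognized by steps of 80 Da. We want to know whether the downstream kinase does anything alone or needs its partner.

An intact mass spectrum sorts molecules by their total mass, so a phosphate adds 80 Da whether it arrived in my tube or in the expression culture. That matters here. This fragment already carries phosphate when purified from E. coli, despite having no kinase domain. If I assigned every heavy peak to the reaction, I could conclude that the downstream kinase works alone when it had added nothing.

My first job is to examine the substrate by itself. I'll incubate two aliquots, one with alkaline phosphatase and one without, and record both spectra. Peaks at multiples of 80 Da that fall back to the parent mass will identify phosphate. They won't distinguish the tag from the channel sequence, and either might hold it, but I need the same baseline in both cases.

If my batch shows those peaks, I'll give it 6 hours with alkaline phosphatase at 37 °C in 50 mM Tris-HCl, pH 8.5, plus 1 mM MgCl₂, to enlarge the unphosphorylated pool. Then the enzyme has to go, or it will work against the cascade. Rebinding the fragment to Ni-NTA, washing, eluting and dialyzing is a reasonable route.

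I can't count on having stripped every molecule. Each kinase combination therefore gets a sample quenched at time zero, and I'll carry substrate and ATP through the full incubation without either kinase. All tubes will draw on one substrate batch.

For each spectrum, I'll divide the summed intensity of the phosphorylated forms by that of all substrate forms, then subtract the same fraction at time zero. I'll treat the result as approximate, since the forms need not ionize equally.

I'll report that the downstream kinase acts alone only if its tube gains phosphate beyond both its own starting sample and the kinase-free incubation.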